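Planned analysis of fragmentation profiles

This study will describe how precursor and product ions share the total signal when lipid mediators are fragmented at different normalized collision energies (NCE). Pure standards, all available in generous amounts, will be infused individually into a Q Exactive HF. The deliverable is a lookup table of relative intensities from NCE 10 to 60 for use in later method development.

We will sample NCE 10 to 60 evenly, in unit steps of about 16 scans, at a cost of around two minutes per standard. Low energies will receive no extra effort, because this instrument often yields nearly identical lipid mediator spectra up to about NCE 18. The even sweep will show which analytes have such a plateau and where it ends.

Ions will be extracted within 5 ppm and normalized to each scan's summed intensity. We will place a plateau's edge at the last energy before proportions depart from their NCE 10 values by more than scan scatter.

Each ion will be fitted with a shifted, scaled log-normal curve by bounded least squares from a grid of starting values, retaining the lowest Akaike information criterion. Residuals from full sweeps of this kind are generally well under 0.1 in relative intensity, but either end can be missed systematically, so we will plot them against energy.

The table will contain measured means within every plateau and fitted values only above its edge, with the source of each entry marked.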